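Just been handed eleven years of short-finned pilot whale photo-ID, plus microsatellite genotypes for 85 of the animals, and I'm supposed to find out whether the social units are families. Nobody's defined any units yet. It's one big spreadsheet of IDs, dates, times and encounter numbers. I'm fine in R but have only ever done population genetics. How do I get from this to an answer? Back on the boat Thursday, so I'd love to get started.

Define the units from the sightings alone, then test whether relatedness is higher within them than between them.

1. Clean the IDs, keeping good photos of distinctive animals, and check that the genotype labels match. Ask how encounters were defined.
2. Treat animals in the same encounter as associated, with one day as the sampling period. Start with those seen on at least five days across three years.
3. Calculate half-weight indices with asnipe's get_network, restricting each pair to years when both were known to be alive.
4. Cluster with average linkage, cutting at maximum modularity. A cophenetic correlation above 0.8 and modularity above 0.3 are the usual reassurance. Check association and modularity within each cluster in every well-sampled year, since pooling years can combine several units. If two sets started apart and gradually joined, keep them separate and note when they merged. If it's unclear, run step 6 both pooled and split.
5. Estimate relatedness with the related package, using its simulations to choose an estimator.
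6. Compare mean within-unit relatedness with 10,000 shuffles of unit labels among genotyped animals, then repeat without known mother and calf pairs.

If sightings are sparse, build units from pairs seen together repeatedly in different years, bearing in mind that such links accumulate and can join separate units. If few units have three or more genotypes, use a Mantel test of association against relatedness.

Before Thursday, try to get a rough unit list so you can target poorly sampled units. Also ask about sexes and mtDNA, since mixed haplotypes would rule out a single matriline.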